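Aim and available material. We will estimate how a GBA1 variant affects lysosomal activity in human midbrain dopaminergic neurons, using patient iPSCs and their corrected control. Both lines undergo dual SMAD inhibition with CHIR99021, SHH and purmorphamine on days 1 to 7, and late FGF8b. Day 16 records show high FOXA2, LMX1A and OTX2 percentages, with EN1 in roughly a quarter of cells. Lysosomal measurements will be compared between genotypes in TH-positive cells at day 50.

Purmorphamine ends nine days before patterning does, and EN1 lags far behind the other markers. Those markers can plateau while continued Hedgehog stimulation would still increase EN1, so the planned comparison could rest largely on neurons with incomplete midbrain identity. We will therefore settle exposure length before testing genotype.

For each line, at least three independent differentiations will be divided between 2 µM purmorphamine on days 1 to 7 and on days 1 to 16. SHH, CHIR, FGF8b and the day 16 harvest will be identical between arms. The selection endpoint will be the number of immunostained EN1/LMX1A double-positive cells over total nuclei, compared within each differentiation. Unchanged FOXA2, LMX1A and OTX2 percentages will not count as evidence that the schedules are equivalent.

Since support for extension is preliminary, we will adopt it for both lines only if the gain is consistent, FOXA2 and OTX2 co-expression persists, and GBX2 and KROX20 remain low. Otherwise, we will revisit WNT and FGF8 settings. Lysosomal analysis will proceed once matured TH-positive neurons are confirmed to retain EN1 and FOXA2.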